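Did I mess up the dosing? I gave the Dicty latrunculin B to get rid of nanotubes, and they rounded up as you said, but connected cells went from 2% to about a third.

Probably not. In Dicty, latrunculin B can induce nanotubes even as the cells round up, possibly because microtubules support them. Latrunculin A isn't a safe substitute either.

Switch to 50 µM cytochalasin D, which should leave essentially none. The evidence is limited to vegetative cells in HL5, so check it in yours. Compare vehicle, cytochalasin D, 10 µM latrunculin B and both drugs, with matched DMSO, for 20 to 60 minutes at 22 °C. Untreated tubes are rare, so the combination is the real test of suppression. Keep the drugs present and score about 1,000 cells per arm live, because fixation breaks thin tubes. To test microtubule support, stain for tubulin and add 66 µM nocodazole with the latrunculin.

If links remain, consider:

1. Tethers left as cells rounded and pulled apart. Plate more sparsely, or treat in suspension before plating.
2. Stalled division, leaving sisters joined. This matters mostly after hours of treatment, so keep exposure short.

To tell these apart, mix cells labelled in two colours and film drug addition every 10 to 20 seconds in dim light. Tethers appear where cells were touching, division bridges join same-colour sisters, and new protrusions grow outwards. Round, stationary cells also make existing links easier to spot.

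Don't subtract the latrunculin arm as background, as you could underestimate transfer. Cytochalasin also impairs uptake and movement, so report what it removes as cytochalasin-sensitive transfer. A 0.4 µm insert gives you a drug-free control. Keep these images too, and check whether cargo crosses the links before calling them functional nanotubes.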